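Can a score improve while the thing it stands for stays the same? A microscopist correlating a scarce protein with a membrane marker may find so. Few labelled molecules make a noisy image, which probably depresses the correlation, so greater abundance can resemble closer association.

So may someone ranking protein interaction predictors. Proteins bind themselves far more often than they bind a random partner, so a program favouring self-pairs scores well while discovering little. Each score has a second route upward.

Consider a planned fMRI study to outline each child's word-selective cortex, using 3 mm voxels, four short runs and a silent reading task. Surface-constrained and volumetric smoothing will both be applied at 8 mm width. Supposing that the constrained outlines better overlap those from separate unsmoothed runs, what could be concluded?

A second route is open here too, so a win need not reflect the intended virtue. Anatomical fidelity is the counterpart of association or discovery, and light smoothing that of abundance or easy guesses. Severing connections reduces the voxels averaged, so outlines may stay tighter regardless of whether the cuts are anatomically right.

The result would show only better agreement at equal width, possibly through weaker smoothing. Self-pairs can be struck from a list, but averaging must be matched. Smooth unit-variance white noise on each child's graph, and choose a narrower Gaussian with the same median 1/output variance in grey matter. Redraw the outlines with that Gaussian and with no smoothing. Beating the former supports anatomy, and beating the latter shows that smoothing helped at all.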